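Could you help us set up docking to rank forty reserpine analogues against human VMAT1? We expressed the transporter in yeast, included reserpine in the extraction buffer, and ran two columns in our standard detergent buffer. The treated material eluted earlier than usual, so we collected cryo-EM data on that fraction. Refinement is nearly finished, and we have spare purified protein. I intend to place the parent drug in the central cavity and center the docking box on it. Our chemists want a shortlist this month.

The usual route is to treat the map as inhibitor-bound and fit the drug into whatever density is nearby. However, even a supposedly irreversible inhibitor can be missing when it was supplied only at extraction. You could end up ranking analogues against an empty transporter in the wrong conformation. Earlier elution is no safeguard, because a captured host complex can cause it without occupancy or oligomerization.

1. Above all, add reserpine to your spare protein. Begin at 100 µM, in molar excess, for two hours on ice. Gradient-stimulated binding can still occur in detergent with no gradient, and it can last through one drug-free gel filtration and concentration. Any weak amine you use for comparison should instead be added at 1–10 mM for the final hour on ice and never removed.

2. Compare elution profiles from treated and untreated extractions to learn what the early drug contributes.

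3. Identify the heavy fraction. Inspect its color, look for unexpected bands, and include all yeast proteins in a mass spectrometry search.

4. If it is a uniform host complex, consider using its mass for alignment. Where its formation depends on early drug, keep that addition as well as the late one.

5. Image the same preparation with and without the late addition. Begin modeling your existing map as an empty resting state, then compare cavity density and gate positions. Place reserpine only where the map supports it.

6. Test any partner by colocalization and co-immunoprecipitation, and superpose partner-free structures to see whether it deforms the pocket.

7. Define the docking box from the verified bound model, and confirm that redocking recovers the reserpine pose before ranking analogues.

This advice rests on limited structural work with VMAT2, and experience elsewhere is mixed. VMAT1 may retain its drug, so let step 5 decide before your chemists commit to synthesis.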